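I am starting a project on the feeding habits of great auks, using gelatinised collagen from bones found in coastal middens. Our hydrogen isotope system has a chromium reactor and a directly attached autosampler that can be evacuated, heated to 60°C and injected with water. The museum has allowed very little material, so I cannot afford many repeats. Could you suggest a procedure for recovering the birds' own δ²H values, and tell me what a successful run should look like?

Plan around roughly 6% exchangeable hydrogen, with about 5–10% being ordinary. You will often see 17–25% quoted for collagen, but that comes mostly from offline equilibration, where re-adsorbed moisture may raise the apparent fraction. Even half that range is too high a target for your system, and chasing it would waste your collagen.

1. Select two waters about 1000‰ apart. Paired portions should then differ by around 60‰, although 45–105‰ is plausible.
2. Weigh two portions of 0.3–0.4 mg per bird into silver capsules. Give each run open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen.
3. Flush the loaded carousel at 200 mL/min for at least 20 minutes, then evacuate it. Equilibrate each batch with one of the waters for two hours at 60°C.
4. Remove the remaining vapour and analyse over chromium at 1100°C without admitting air.
5. For each bird, calculate f = (δheavy portion − δlight portion)/[α(δheavy water − δlight water)]. Report α, the fractionation factor between exchangeable hydrogen and water. Using 1.08 instead of 1 changes f by only about half a percentage point.
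6. Calculate δex = α(δwater + 1000) − 1000, followed by δnon-exchangeable = (δtotal − fδex)/(1 − f). Always use that bird's measured fraction, since substituting 20% can introduce errors of tens of per mil.
7. Assess the run from its standards, which can reach a precision of about 2.5‰. A fraction of 5–6% calls for neither a leak search nor longer equilibration. Inspect vapour delivery if it is near zero, and look for moisture or contamination if it is well above 11%.

The low figure rests mainly on one laboratory's experience, results elsewhere are mixed, and the moisture explanation has not been tested directly. Check it with expendable bone collagen before committing the auks, and do not carry it over to hotter treatments, offline work or other materials. Before adding published seabird values, find out how those samples were equilibrated and whether their fractions were measured.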